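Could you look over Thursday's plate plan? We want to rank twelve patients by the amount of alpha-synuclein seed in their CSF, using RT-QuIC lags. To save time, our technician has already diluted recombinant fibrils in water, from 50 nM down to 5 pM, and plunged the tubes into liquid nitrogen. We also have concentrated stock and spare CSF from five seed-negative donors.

Ready-made water standards are customary, but they could make your patients read low. One freeze-thaw can markedly hasten them, particularly near 5 pM, and five do more, whereas fibrils in CSF appear unchanged. Evidence is limited, so run your frozen set beside fresh water dilutions.

On Thursday, build the actual curve from concentrate in negative CSF. Add an equal dose to each of your five donors' fluids and to water, since CSF accelerates or inhibits seeding depending on the laboratory. Treat the ranking as approximate, and distrust gaps within that donor spread.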